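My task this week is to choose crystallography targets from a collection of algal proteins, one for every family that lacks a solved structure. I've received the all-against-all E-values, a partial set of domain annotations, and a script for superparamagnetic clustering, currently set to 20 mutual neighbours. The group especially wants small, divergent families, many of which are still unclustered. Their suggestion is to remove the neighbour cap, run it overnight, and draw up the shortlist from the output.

The shortlist depends on family boundaries. If an unsolved family gets joined to a solved one, I'll wrongly cross it off. Removing the cap adds edges to families we already had, so most new mistakes could land there, even while the divergent recruits are placed well.

I'll therefore widen the graph gradually. After removing pairs with E above 0.1, I'll use −1/log10(E) as distance and run K=2 from near zero temperature until everything melts. Any cluster that dissolves without producing at least two pieces of three or more members becomes permanent. Only its medoid, the member with the least summed distance to the others, goes forward with the unassigned proteins. I'll do the same at K=6, 20, 64 and finally uncapped, keeping each medoid's original assignment.

Before ordering constructs, I'll compare each stage with ordinary single-K runs against our annotations, separating proteins common to both from those gained or dropped. The evidence that established members suffer most is narrow, and staging sometimes improves only coverage. I'll also inspect alignments for shortlisted families, since an early misplacement stays locked in.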